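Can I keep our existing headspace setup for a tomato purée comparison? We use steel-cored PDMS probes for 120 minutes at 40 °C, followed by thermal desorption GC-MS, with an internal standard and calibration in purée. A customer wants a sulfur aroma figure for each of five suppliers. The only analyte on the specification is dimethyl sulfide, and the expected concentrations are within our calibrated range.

Yes, keep it. Steel-cored probes become a concern when you need methanethiol, which they can miss, or the disulfide and trisulfide that it may turn into. Your sole analyte is dimethyl sulfide, a stable monosulfide that thiol oxidation does not produce. A PDMS probe for 120 minutes is adequate for that job, and often more repeatable than combining a thin film with a stir bar. Sampler performance is not consistent across labs, so include your normal replicate matrix spikes to check recovery, and compare the suppliers as planned.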